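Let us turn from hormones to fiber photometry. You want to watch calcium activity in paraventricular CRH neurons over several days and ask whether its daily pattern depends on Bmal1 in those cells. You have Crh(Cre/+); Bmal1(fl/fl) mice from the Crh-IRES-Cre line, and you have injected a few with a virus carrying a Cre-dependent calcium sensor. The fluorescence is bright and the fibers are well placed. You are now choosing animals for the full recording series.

It is tempting to take that bright signal as proof of a knockout. It only tells you that Cre switched on the sensor. With one copy of this driver, BMAL1 can remain in these neurons, and you would spend months recording a working clock.

So intercross your mice and record from the Crh(Cre/Cre); Bmal1(fl/fl) quarter, identified by PCR for both the wild-type and knock-in Crh alleles. You have been taught that homozygous knock-ins are risky. Handle that risk by recording from Crh(Cre/Cre); Bmal1(+/+) controls, which carry the same insertions and also express the sensor. If those controls are abnormal, you need another deletion strategy.

Before any more fiber implants, co-stain CRH and BMAL1 in floxed animals with one and two Cre copies. Experience with this varies among labs, so let your own sections confirm that the protein disappears.

Finally, record in constant darkness, because a light cycle can drive these neurons rhythmically even without BMAL1. Find the peak times animal by animal, since averaging makes scattered peaks look like a flat rhythm.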